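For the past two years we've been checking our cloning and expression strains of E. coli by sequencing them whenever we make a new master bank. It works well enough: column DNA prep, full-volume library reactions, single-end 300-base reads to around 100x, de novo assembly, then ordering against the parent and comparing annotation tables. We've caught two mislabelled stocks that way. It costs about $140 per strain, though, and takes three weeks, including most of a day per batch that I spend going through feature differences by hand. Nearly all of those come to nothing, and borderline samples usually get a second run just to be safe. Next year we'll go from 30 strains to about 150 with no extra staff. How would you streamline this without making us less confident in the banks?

I'd replace assembly and annotation comparison with automated read mapping against each parent. Most of your feature differences are probably assembly and annotation noise, so this should save the most time while detecting real mutations better.

For example, single-end 300-base reads can't span rRNA operons or longer tandem tRNA arrays, so these can drop out whole during assembly and ordering. Depending on the pipeline, a sound K-12 strain can appear to lack about half its tRNAs. More of the same reads won't restore them, so stop any reruns for that reason. Check that the losses fall at repeat contig breaks and have normal mapped depth, and investigate isolated tRNAs missing from unique sequence.

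- Build one trusted reference per parent, including plasmids, and record its existing differences from the published sequence so they aren't flagged again.
- Run breseq on each bank against its expected genome. It reports point mutations, deletions and new junctions, including IS insertions. Assemble just the unmapped reads to catch unexpected DNA, and screen for contamination with Kraken2.
- Set acceptance rules in advance. Pass a bank if its identity, engineered changes and plasmids are correct and there are no unexplained coding changes or mixed calls. Review only the exceptions, and rerun only for a defined failure, such as depth below 30x.
- Aim for about 50x, using paired 150s if they're cheaper. Keep 100x where minor subpopulations matter, although neither depth reliably excludes a contaminant at around 1%, so keep a purity streak.
- Move to plate-based bead extraction and half- or quarter-volume library reactions, with a blank in each batch. A monthly batch would be about a dozen strains.

Before switching, run your archived reads through the new pipeline, downsampled to 50x, and confirm that it catches both mislabelled stocks and your known engineered changes. Then prepare one batch both ways to validate the smaller reactions. If the banks fall under a quality system, document this as the method change.

Also get quotes for outsourcing, which I'd favour if hands-on time is your main limit. Services that accept cell pellets often charge around $60 to $150 per genome, and nanopore providers can return results within a week. Long reads are better for rearrangements and plasmid structure, though isolated homopolymer indels may need confirming.

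Whichever route you take, sequence from a finished bank vial, so that the test also catches mistakes in filling and labelling.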